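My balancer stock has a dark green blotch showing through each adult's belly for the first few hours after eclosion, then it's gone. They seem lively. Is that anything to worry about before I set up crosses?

That's nothing to worry about. The blotch is the meconium, waste left in the gut from pupal development, which every healthy fly passes within hours of eclosing. Go ahead with your crosses.

It's also handy, because a female that still shows it is young enough to be a virgin. To collect them:

1. Clear all adults from the vials, then collect within 8 hours at 25°C, or about 16 hours at 18°C. In uncleared vials, take only pale females with the spot.
2. Score balancer markers once the wings have expanded, since Curly is hard to judge before then.
3. Hold the females for three or four days and check that no larvae appear. Eggs alone are fine, as virgins lay unfertilized ones.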